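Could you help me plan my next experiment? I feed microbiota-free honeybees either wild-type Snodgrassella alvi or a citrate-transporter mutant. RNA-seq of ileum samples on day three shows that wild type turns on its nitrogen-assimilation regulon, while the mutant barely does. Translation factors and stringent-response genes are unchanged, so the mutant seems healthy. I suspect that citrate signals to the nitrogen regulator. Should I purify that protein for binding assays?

Hold off on purification until you know that the mutant can still switch on an unrelated gene on day three. It may have gone quiescent. Your unchanged transcripts cannot exclude that, since cells making very little RNA can retain ordinary proportions of it.

Put an IPTG-inducible fluorescent reporter into both strains and check it in culture. Feed inducer to one set of bees shortly after colonization and another on day three, with vehicle-fed controls for each. Keep exposure as brief as a clear wild-type signal allows.

Identify every bacterium with a separate label, set the positive cutoff from vehicle controls, and calculate positives over total for each bee. Compare strains within each time point, and take viable counts to exclude death.

If living mutants respond early but fail later, they are quiescent. If they keep responding, pursue regulation or differences in gut location. If wild type stays dark, the assay tells you nothing.

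This behavior is documented for just one species in macrophages, so let your bees settle whether it applies.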